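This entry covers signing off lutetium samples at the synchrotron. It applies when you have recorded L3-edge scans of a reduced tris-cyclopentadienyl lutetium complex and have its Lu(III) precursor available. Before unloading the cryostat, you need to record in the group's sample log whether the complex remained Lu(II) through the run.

1. Measure the precursor and a 1:1 mixture under the sample's conditions, because the roughly 2 eV peak shift alone is weak evidence.
2. Compute second derivatives of the normalized spectra with identical grids and light smoothing, so faint shoulders become comparable minima.
3. Find the precursor's extra minimum 2–3 eV below its peak. Confirm that it persists, weakened, in the mixture, which shows that contamination is visible.
4. Log "predominantly divalent" if early and late scans lack it at comparable noise, because reduction removes it. Quote no purity, since no detection limit is established.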